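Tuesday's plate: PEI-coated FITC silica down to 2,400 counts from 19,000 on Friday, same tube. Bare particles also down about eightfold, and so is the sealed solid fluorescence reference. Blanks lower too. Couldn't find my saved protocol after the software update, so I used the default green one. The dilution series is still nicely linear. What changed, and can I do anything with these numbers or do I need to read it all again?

The reader settings almost certainly changed. A sealed solid reference cannot be affected by your sample chemistry, and it fell by the same factor as both particle types. The default protocol probably uses a lower gain, although different bandwidths, wavelengths, read height or top versus bottom optics could also do it.

The numbers are probably usable, depending on what you need.

- Comparisons within Tuesday's plate are fine after subtracting Tuesday's blanks, since the dilution series is linear.
- To compare with Friday, subtract each day's blank and divide by that day's background-corrected reference. Your coated sample fell 7.9-fold, so it looks essentially unchanged. Treat this as approximate if the wavelengths differed, because the reference and FITC may have different spectra.
- Read again if important wells are close to the blank, within about ten standard deviations of it, or if you need to resolve small differences between days.

Friday's data file or export probably lists the settings, so compare it with Tuesday's and rebuild the protocol from that, using fixed gain. If the reference returns to Friday's value, you have your answer. If it stays low with identical settings, ask the manufacturer whether the update changed the scaling or calibration. Export a copy of the rebuilt protocol somewhere the next update cannot reach.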